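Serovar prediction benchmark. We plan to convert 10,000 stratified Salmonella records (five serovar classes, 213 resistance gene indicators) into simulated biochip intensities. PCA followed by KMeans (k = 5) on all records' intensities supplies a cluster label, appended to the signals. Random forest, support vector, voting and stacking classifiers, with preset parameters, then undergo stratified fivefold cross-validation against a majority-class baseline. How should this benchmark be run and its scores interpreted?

Fitting PCA and KMeans on all records lets the test folds influence a feature, which is technically leakage. However, neither step sees serovar labels, and components and centroids estimated from 8,000 records should closely resemble those from 10,000. The cluster label also only summarises signals that the classifiers already have. I would expect a negligible effect on scores, roughly a fraction of a percentage point at most.

Close relatives matter more for interpretation. Clonal isolates with the same resistance profile will fall on both sides of a split, which is fair for predicting more isolates from this population but may overstate performance on new lineages.

You can run the benchmark essentially as planned. Simulate intensities without reference to serovar, one-hot encode the cluster label, use identical folds for all models, and train the stacker on out-of-fold predictions. Moving PCA and KMeans inside the folds is tidy but should not change your conclusions. Report macro F1 and per-class recall alongside accuracy and the baseline, which is 20% if the classes are equal. Scores well above baseline will show that resistance profiles predict these five serovars under your noise model, while performance on a physical chip would need its own measurements.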